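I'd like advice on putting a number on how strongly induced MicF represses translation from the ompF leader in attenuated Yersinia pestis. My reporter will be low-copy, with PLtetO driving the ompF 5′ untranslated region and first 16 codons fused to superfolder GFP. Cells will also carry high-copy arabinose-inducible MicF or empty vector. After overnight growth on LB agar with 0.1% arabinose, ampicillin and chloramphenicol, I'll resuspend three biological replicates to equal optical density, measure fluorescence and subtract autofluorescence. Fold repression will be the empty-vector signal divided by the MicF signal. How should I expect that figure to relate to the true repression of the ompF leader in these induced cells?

The ratio measures repression of the leader provided that MicF is the only important difference between the cultures and acts through the ompF sequence. The first thing I'd consider is whether abundant MicF could change fluorescence by another route, such as altering plasmid copy number, promoter output or growth, or tying up Hfq. However, MicF acts by pairing around the ribosome-binding site and start codon, which your fusion retains, and there is no particular reason for it to target PLtetO or the GFP coding sequence. Both strains also share the vector backbone, antibiotics and arabinose. To account for a severalfold drop, a nonspecific effect would itself have to be severalfold, whereas I'd roughly expect tens of percent at most in cultures that grow similarly. The same reporter with an unrelated leader would confirm this, and matters mainly if repression proves weak.

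I'd also consider the stability of superfolder GFP, since protein made before induction can hide repression. Here the cells grow on arabinose for many generations, so inherited GFP is diluted away and most of what you measure was made with MicF induced. Finally, very strong repression could bring the signal close to autofluorescence and make the denominator unreliable. With a strong promoter and a bright fluorophore, that is unlikely to limit you, and it would be obvious in the raw readings.

I'd therefore expect your figure to be a fair estimate of the true repression in these cells, with no large systematic bias in either direction. Report it as the fold repression of the ompF fusion by induced MicF, relative to empty-vector cells with their native MicF. It is a population average under these growth conditions, and it includes any mRNA decay that follows from MicF pairing. The design can go ahead as it stands.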